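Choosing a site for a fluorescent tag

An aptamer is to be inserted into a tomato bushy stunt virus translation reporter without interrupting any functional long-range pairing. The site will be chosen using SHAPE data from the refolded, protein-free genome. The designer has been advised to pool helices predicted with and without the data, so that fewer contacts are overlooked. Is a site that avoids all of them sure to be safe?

No. SHAPE-directed folding of this RNA misses some functional distant pairings, partly because they are largely unformed in the sample, and an unrestrained fold gives only partial recovery. That benefit rests on one known pairing. Still, run both folds with matching settings and unlimited pairing distance, and pool the long-range helices from the two optimal structures. Protect both strands of each, however reactive, using disruptive and compensatory mutations to settle any that block a desirable site. Insert the aptamer at several remaining positions, and keep a construct that translates like the untagged reporter.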